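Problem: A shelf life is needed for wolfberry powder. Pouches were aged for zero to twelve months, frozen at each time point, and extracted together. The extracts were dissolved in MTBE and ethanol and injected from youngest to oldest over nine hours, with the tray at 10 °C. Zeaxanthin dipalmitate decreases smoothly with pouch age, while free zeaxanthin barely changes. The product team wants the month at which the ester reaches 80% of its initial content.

Do not fit a shelf life yet. The oldest powder also waited longest in the cold, where this ester probably crystallizes even with MTBE present. Around half the signal can disappear in six hours, so the tray alone could create a convincing decay curve. Randomizing would only spread that loss among the samples.

1. Reinject the first vial while it is still cold, then warm it to room temperature, mix, and inject again. A low area that rebounds points to precipitation.
2. Set the tray to 20 °C. This is the essential correction.
3. Extract retained powder with 0.1–0.2% BHT to restrain oxidation. Just before loading, take up the dried extracts in one volume of MTBE, add two of ethanol, and filter.
4. Inject the most concentrated extract hourly for nine hours. Fit area against time, and confirm that hourly percentage drift, 100 × slope / intercept, is negligible.
5. Remeasure all ages in random order, and estimate the 80% crossing from those results.

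Do not rescue the original areas with a fixed correction, because the loss probably depends on concentration and matrix.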